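Two nerve-ending particles touching on a slide are easily scored as a synapse. Yet if they were fixed in suspension with formaldehyde, they may have met only in the tube. The fixative clumps them, probably because its linking reactions cannot be fully stopped.

Similarly, missing X-ray peaks might suggest that a muscle sample lacks collagen. But embedding in Technovit 9100 resin can erase those peaks, by an unknown route, and leaves the muscle filaments closer together. Both mistakes credit the organism with the effects of preparation.

**Exercise**

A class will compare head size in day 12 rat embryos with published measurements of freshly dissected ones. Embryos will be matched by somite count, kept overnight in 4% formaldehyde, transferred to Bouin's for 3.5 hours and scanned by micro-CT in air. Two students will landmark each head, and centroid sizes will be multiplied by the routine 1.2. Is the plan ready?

**Solution**

Nothing is measured before the chemicals act. Since preservation can displace soft material reproducibly, its effects can pass for biology. An undersized head would be this experiment's false synapse or narrowed filament spacing, and the class might wrongly report poor growth.

The plan needs a pilot. In day 10.5 mouse heads, this treatment can cut linear size by 26–27%, outside the assumed 10–20%. Recovery then requires division by 0.735, whereas multiplying by 1.2 leaves a 12% shortfall. Not every laboratory finds the same, and for rats this is only a suspicion.

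Photograph submerged embryos in a constant pose before fixation, afterwards and after scanning, then correct by the fraction retained. Give littermates 4% formaldehyde with 5% glutaraldehyde overnight, since glutaraldehyde mixtures take only about 2–8% from mouse heads. In both groups, superimpose fresh and final landmarks, because good size retention can conceal distortion from scanning in air.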